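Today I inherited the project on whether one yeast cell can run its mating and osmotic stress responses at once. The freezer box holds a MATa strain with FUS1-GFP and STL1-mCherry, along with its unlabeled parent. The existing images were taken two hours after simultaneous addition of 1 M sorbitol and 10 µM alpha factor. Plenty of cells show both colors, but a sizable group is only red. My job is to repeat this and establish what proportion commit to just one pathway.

Pictures like these can arise when cells die during treatment, stop making reporter, and develop spurious red fluorescence. Sorbitol plus this much pheromone can kill around a third within two hours, so counting colors could mistake death for commitment.

I will switch to KCl, expecting only about one cell in twenty to die. I need normal-strength synthetic complete medium with 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor, mixed 1:1 with log-phase culture.

Those expectations come from one strain background, so I will pilot untreated, pheromone-only, salt-only, and combined tubes. At zero, two, and three hours, I will stain samples with 0.01% methylene blue and score the blue fraction among several hundred cells. If death is far higher than expected, the controls will show which dose to lower.

The unlabeled parent gets identical treatment to reveal false red. I will exclude dead cells without using either reporter, record that fraction, and follow survivors for three hours, since a late green response could also resemble commitment.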